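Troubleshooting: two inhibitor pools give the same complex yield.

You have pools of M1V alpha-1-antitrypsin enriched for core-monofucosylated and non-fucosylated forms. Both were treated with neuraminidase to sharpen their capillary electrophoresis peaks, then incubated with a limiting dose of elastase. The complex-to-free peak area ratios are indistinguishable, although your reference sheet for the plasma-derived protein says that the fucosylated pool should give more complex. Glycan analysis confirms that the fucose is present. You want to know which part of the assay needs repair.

Probably nothing is broken. Core fucose seems to help elastase binding by repositioning the glycan's sialylated tips, an inferred mechanism. Neuraminidase leaves the fucose attached but removes its advantage, whichever instrument reads the result.

Run untreated and digested portions of both pools at the same elastase dose, in three independent experiments. Divide the fucosylated pool's complex-to-free ratio by the other pool's. Expect a quotient above one before digestion and about one afterward. If so, give the digested pools one shared reference. Repeat this check for every new protein or variant.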